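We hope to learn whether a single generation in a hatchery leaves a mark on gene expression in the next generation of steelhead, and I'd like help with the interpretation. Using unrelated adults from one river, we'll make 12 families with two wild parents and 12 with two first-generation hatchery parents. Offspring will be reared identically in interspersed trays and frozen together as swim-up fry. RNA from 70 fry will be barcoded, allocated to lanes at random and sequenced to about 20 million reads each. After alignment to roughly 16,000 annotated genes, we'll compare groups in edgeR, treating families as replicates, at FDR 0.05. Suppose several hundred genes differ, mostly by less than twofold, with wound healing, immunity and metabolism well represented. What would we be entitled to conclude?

Let's first ask whether any two sets of families would give us several hundred differences. edgeR was built for counts from independent biological samples, and siblings aren't independent. Treating 70 fry as separate replicates could inflate the list badly, but we are using 12 unrelated families per group, so ordinary family variation enters the error estimate. The FDR procedure then accounts for the 16,000 tests. For noise to explain the list, the error model would have to be badly wrong, and nothing here suggests that. Among 400 calls, we'd expect roughly 20 or fewer to be false.

Next, standard RNA-seq analysis grew up on cell lines and tissues from well-annotated organisms. It relies on reads being assignable to genes and on most genes not shifting in one direction. Steelhead retain many duplicated genes, so some reads will be ambiguous. But both groups come from one river and share those duplicates, so this should mainly cost us power or blur which copy changed. Several hundred modest changes among 16,000 genes also leave normalisation sound.

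Fry are also mixtures of tissues, so differences in development or organ proportions could appear as expression differences. Shared rearing and sampling at swim-up limit this, and any remaining systematic difference would still be associated with parental origin. It affects our explanation of the result more than its validity.

We can therefore conclude that, in this population, offspring of first-generation hatchery fish differ in gene expression from offspring of wild fish despite identical rearing, supporting a mark carried into the next generation. We can't yet separate genetic selection from epigenetic or egg-mediated effects, or claim consequences for fitness or persistence in later generations. Wound healing, immunity and metabolism are reasonable leads if enriched relative to the genes tested, though they don't establish adaptation to the hatchery.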